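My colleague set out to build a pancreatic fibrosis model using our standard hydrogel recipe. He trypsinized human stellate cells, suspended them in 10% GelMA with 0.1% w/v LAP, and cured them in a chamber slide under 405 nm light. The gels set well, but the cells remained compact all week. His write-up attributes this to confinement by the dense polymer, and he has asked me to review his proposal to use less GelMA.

The confinement explanation assumes the cells are alive, which he has not checked. LAP and light together can be lethal to stellate cells even at a tenth of his initiator concentration. He should stain for live and dead cells before changing the polymer. If many are dead, four gel-free conditions will help locate the cause: untreated, LAP only, light only, and both. Damage confined to the last points to photochemistry.

My main recommendation is a two-hour incubation in medium with 5 mM neutralized N-acetylcysteine at 37 °C, immediately before harvesting. Three PBS washes then remove the free antioxidant, leaving the cells better defended against the presumed radical injury while allowing the gel to set. He should embed and cure promptly.

I would also try reducing LAP from his 1 mg/mL to 0.1 mg/mL, with 660 mJ/cm² of light, and confirm adequate stiffness. Protection at his present concentration is unverified. Parallel gels with and without pretreatment will show whether survival improves and networks appear by day 7. Some loss will remain.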